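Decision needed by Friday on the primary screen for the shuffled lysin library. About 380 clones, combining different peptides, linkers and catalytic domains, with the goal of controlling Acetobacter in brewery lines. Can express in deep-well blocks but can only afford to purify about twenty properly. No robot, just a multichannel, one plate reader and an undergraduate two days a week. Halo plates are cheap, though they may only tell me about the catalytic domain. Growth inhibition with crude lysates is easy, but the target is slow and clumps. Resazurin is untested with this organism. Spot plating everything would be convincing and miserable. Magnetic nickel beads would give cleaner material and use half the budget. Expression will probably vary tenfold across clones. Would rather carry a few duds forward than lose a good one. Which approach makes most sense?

I'd run a short kill assay on crude lysates and read it with stripped-down spot plating. That measures killing of intact Acetobacter, and with a multichannel, 380 clones is only about five blocks including controls.

Lyse by freeze-thaw with nuclease in low-salt buffer, avoiding detergent, lysozyme and EDTA, which could all distort the result. Wash the target cells, let the big clumps settle, and use the upper suspension at about 10^6 CFU/mL. Mix 20 µL of cleared lysate with 80 µL of cells for one to two hours, or longer if the lines can soak, then spot 5 µL of neat, 1:10 and 1:100 onto well-dried rectangular agar plates. Score growth from photographs instead of counting. That is about fifteen plates per pass, so two passes are realistic, and they can incubate between your undergraduate's days.

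If your treatment formulation is fixed, run both passes in it. Otherwise, try one in 20 mM HEPES at pH 7.4 and one in 20 mM Tris at pH 8.0. A fusion can look inactive in one salt-free buffer yet kill in another, and the parent may not predict which.

Put empty-vector lysate, buffer and your best parent on every block. Before Friday, try just those controls in each buffer, plus the parent diluted tenfold in empty-vector lysate. This shows whether Acetobacter survives the buffers, whether a poor expresser would be detected and whether surviving E. coli will overgrow the spots. If they do, filter the lysates or use acidified agar that your Acetobacter tolerates.

Don't normalise for expression in the first round. Keep anything active in either pass, up to about sixty clones, then retest with a lysate dilution series and an anti-His dot blot. Include your lines' water, temperature and contact time, since killing in dilute buffer may not carry over. Choose your twenty on both total killing and killing relative to expression, saving a few places for different architectures. A modest killer that is barely expressed may be your best enzyme.

Beads are worth buying for those sixty if lysate background masks activity. Resazurin could replace spotting if it tracks viable counts in a pilot, but acid production by Acetobacter can disturb the signal. I'd skip halos because they can miss differences in outer membrane penetration, and growth inhibition because clumping would cost you real hits.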